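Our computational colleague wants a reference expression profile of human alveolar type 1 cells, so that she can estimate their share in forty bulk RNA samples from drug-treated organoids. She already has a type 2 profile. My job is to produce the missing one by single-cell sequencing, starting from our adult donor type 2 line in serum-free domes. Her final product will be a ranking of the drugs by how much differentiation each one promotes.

Her ranking will inherit whatever happens to my cells at harvest. If I use the familiar withdrawal medium with a LATS inhibitor, I may get shrunken, vacuolated organoids that only come apart with damage. Injury genes could enter the reference, and a drug that merely stresses cells could then score as promoting differentiation.

I can get AGER-positive cells with Wnt activation and growth factors still present. I'll grow the domes for ten days, then spend seven feeding them complete expansion medium plus TRULI, initially 10 µM. I'll allow up to half an hour in warm TrypLE, triturating and looking every four minutes, and stop once singles predominate.

Type 2 cells will persist, so I'll build the profile from the AGER-positive cluster alone. I must label it as largely transitional, because it cannot stand for mature type 1 cells. Better viability hasn't been quantified, and digestion could still remove fragile cells. Before handing anything over, I'll check stress genes and compare my suspension with intact organoids stained for AGER and SFTPC.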